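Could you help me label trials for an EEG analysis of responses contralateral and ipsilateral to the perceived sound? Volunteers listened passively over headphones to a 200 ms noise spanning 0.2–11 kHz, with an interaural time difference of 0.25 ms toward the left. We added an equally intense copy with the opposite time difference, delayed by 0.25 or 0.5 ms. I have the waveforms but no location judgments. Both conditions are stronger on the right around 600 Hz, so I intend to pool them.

Waveforms like these arise when a noise interferes with its copy, carving different spectral notches at each ear. For delay D and interaural time difference T, your left-ear gain is 2|cos(πf(D+T))| and your right-ear gain is 2|cos(πf(D−T))|. Plot both over every frequency f in the noise before pooling.

At 0.25 ms, the right ear is never weaker, so label those trials "right." At 0.5 ms, the stronger ear alternates across frequency, apparently leaving little net pull. Label those trials "left," the leading side, despite the imbalance at 600 Hz. Pooling would mix opposite percepts and could cancel your hemispheric effect.

Long-term phase is neutral, but the overlap still favors the lead. Within each cochlear band, momentary time differences tend to point toward it while the envelope rises, and listeners plausibly emphasize those moments.

That mechanism is unproven, and these labels describe most trials rather than every trial. Collect left/right judgments from your volunteers with the same files, then compute the hemispheric contrast separately for each delay.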